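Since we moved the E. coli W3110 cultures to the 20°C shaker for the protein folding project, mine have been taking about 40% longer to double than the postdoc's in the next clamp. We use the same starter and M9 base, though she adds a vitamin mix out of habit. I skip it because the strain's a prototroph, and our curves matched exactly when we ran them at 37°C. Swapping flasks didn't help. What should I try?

Try her vitamin mix, since it's the one known difference between your cultures. Being a prototroph means W3110 can make its own vitamins, but not necessarily fast enough for maximum growth under every condition. A vitamin that adds nothing at the 37°C optimum could speed growth at 20°C, so your matching warm curves don't rule this out. That doesn't hold for every bacterium or vitamin, so check it in your strain.

Split one starter into your M9 and hers, each with and without the mix, in duplicate or triplicate. Have one person inoculate them all at OD600 0.02, using identical flasks no more than a fifth full. Doubling will take hours, so grow the starter at 20°C without vitamins and plan on readings across two days. Fit the same OD range for every flask, roughly 0.05 to 0.4, so that lag doesn't get counted as slow growth.

If the faster growth follows the mix, you can simply adopt it. To find the active ingredient, stay at 20°C and leave out one component at a time, or try thiamine at 1 mg/L and biotin at 10 µg/L separately as cheap first guesses. Read the label too, because some mixes include amino acids, nucleobases or metals. W3110 is mildly short of pyrimidines owing to its rph mutation, so any uracil would be a strong suspect, and you can test that alone at 20 mg/L.

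If growth follows whose M9 it is, compare what each of you adds to the base, particularly carbon source, magnesium, calcium and trace metals. Remake yours with her stocks, since iron in plain M9 depends largely on impurities. If every flask grows alike, the difference was probably in handling, such as inoculum size, time off the shaker or the range you each fitted.

For the folding work, agree on one recipe and induce at the same OD, because growth rate can affect expression and soluble yield. If you mainly need to save time, grow at 37°C to about OD 0.4, then cool to 20°C for 30 minutes before inducing.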